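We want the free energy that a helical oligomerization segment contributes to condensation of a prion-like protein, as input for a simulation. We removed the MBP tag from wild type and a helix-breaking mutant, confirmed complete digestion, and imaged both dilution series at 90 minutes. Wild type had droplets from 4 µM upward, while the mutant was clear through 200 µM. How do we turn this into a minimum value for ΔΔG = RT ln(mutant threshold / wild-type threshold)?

The mutant was scored after only 90 minutes. Droplets appear when concentration exceeds the threshold and elapsed time exceeds cleavage time plus a lag. For weakly interacting proteins, that lag can last 10–12 hours, probably through slow nucleation. A clear well could therefore fail either condition, so 200 µM bounds neither the threshold nor ΔΔG.

To isolate concentration, outlast the lag. Seal both series, hold the temperature constant, and score them together after at least 12 hours. Calculate an apparent ΔΔG only once later images show that both thresholds have stopped falling.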